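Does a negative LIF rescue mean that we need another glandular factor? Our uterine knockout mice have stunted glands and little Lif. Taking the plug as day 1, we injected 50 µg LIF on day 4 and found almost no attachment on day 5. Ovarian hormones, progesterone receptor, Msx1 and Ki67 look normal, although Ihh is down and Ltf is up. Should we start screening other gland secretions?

Try a later injection first. Low Ihh with high Ltf suggests sluggish progesterone priming, which your normal results do not exclude. The uterus may become able to answer LIF only after your dose has cleared.

Measure Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5, and pick the day that best matches day 4 controls. Do check, because the evidence for a day's delay comes from a single line, and targets that never recover argue against waiting.

For a day 5 match, deliver your 50 µg intraperitoneally at 09:00 that morning. Collect after blue dye on day 6 and confirm attachment with COX2 staining. Take vehicle-treated mutants on the same day, as some attach without help.

Decidualization may still be weak. To see whether longer priming fixes it, put both genotypes into diapause. Remove the ovaries on the morning of day 4 and give 2 mg progesterone subcutaneously each day from day 5 until collection. On day 9, add 25 ng subcutaneous estradiol and 50 µg LIF. Assess attachment on day 10, then Bmp2 and Wnt4 on days 11 and 13.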